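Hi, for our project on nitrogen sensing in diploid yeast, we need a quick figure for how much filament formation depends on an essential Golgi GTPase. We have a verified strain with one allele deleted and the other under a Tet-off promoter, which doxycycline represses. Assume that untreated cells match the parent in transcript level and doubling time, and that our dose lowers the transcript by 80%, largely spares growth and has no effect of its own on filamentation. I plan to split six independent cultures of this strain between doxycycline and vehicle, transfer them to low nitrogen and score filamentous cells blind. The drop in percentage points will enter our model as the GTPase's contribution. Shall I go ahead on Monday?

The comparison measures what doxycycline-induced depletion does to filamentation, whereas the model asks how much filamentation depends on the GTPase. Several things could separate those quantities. The first is the starting point. The untreated strain has already lost one allele and all native control of the other, and any resulting defect is shared by both arms and invisible to their subtraction. Matching the parent in transcript and doubling time does not exclude this. The native promoter may supply timing or induction that filament formation needs, and growth is evidently insensitive, since it barely responds to an 80% knockdown. Whether untreated cells filament normally is simply unknown.

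The error could be large. With hypothetical scores of 50% for the parent, 15% for vehicle and 5% for doxycycline, the plan would report ten points of a 45-point loss. More replicates would only make that underestimate more precise.

Monday's experiment should therefore include the wild-type parent as the baseline, with six cultures taken through the same treatments, low nitrogen and blind scoring. A native-promoter add-back in the conditional strain should follow, to establish whether any untreated deficit belongs to this gene. Direct drug effects and sickness are already covered by the stated assumptions.

If parent and vehicle agree closely, the paired drop is adequate. If vehicle falls short and the add-back restores it, the model needs the parent-to-doxycycline difference. Either figure may still understate complete loss, because some GTPase remains.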